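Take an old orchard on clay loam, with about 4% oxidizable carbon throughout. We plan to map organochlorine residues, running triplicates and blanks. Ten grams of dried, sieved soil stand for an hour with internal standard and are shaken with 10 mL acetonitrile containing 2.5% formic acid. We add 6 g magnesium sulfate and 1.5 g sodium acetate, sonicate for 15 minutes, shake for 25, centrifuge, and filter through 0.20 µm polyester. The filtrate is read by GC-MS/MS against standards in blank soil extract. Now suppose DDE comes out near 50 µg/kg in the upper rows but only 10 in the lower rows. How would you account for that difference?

The first question is whether extraction could create a fivefold contrast. DDE is very hydrophobic, and decades of contact with organic matter make it harder to extract than an internal standard added an hour earlier. A single extraction of dry soil could therefore underestimate it despite good spike recovery. However, if both areas held the same amount, recovery would have to be five times better in one, such as 80% against 16%. Texture, carbon content and treatment are alike, and DDE dissolves readily in acetonitrile during 40 minutes of sonication and shaking. Any shortfall should affect both areas similarly. Losses on the filter or glassware are also shared, and are largely corrected by the internal standard.

Measurement bias is similarly limited. Ten grams in 10 mL gives roughly 50 and 10 ng/mL, both comfortably measurable by GC-MS/MS, and standards in soil extract compensate for matrix enhancement. Some DDT can break down to DDE in a dirty inlet, but supplying the extra 40 µg/kg would require severe breakdown or much more DDT in the upper rows, itself a real difference.

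The upper rows most likely do contain about five times more DDE, although the absolute values may be somewhat low. Since DDE is a persistent product of DDT and barely leaches, the likeliest cause is heavier or longer historical spraying there. Wetter lower rows could also have diverted more DDT to DDD. Comparing the summed DDT, DDE and DDD, alongside planting records, would help separate these explanations: a higher total upslope favours greater input, while similar totals with more DDD downslope favour different degradation.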